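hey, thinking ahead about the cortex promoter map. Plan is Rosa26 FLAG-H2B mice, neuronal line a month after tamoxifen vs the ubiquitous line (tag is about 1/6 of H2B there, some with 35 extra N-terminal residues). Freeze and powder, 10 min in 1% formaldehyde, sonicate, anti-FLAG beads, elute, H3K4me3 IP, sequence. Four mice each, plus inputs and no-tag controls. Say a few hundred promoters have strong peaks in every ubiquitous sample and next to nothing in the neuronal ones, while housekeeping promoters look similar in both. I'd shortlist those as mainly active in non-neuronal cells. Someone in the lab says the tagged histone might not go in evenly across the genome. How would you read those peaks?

Let's start with what a promoter needs to give us a peak: tagged H2B and H3K4me3 on the same fragment. If a sixth of H2B is tagged, roughly 30% of nucleosomes carry at least one tag, and about half of two-nucleosome fragments do. The neuronal fraction may be lower, but we are sampling a great many cells.

Could uneven incorporation empty those neuronal peaks? Neurons no longer replicate their DNA, so the tag must enter by exchange, whereas the ubiquitous line has had it throughout development. That could leave quiet chromatin underlabelled. However, H2A-H2B dimers at active promoters exchange over roughly minutes to hours, and we have allowed about 700 hours. Even turnover taking a week would be nearly complete. To turn a strong peak into almost nothing, we would need something like a tenfold deficit at particular active promoters, while housekeeping promoters label normally. Modest differences in peak height are plausible, but that much selective exclusion is unlikely.

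Might the 35 extra residues matter? They extend a flexible tail outside the histone fold, and could slightly alter deposition or antibody access. We have little reason to expect them to exclude hundreds of specific promoters, and the comparable housekeeping peaks show that both captures work in both lines.

We should also remember that H3K4me3 marks poised as well as transcribed promoters, and that a neuronal driver may miss some neuronal subtypes. A few candidates could fall into either group, which is acceptable for a shortlist.

So we would read those peaks as promoters marked, and most likely active, mainly in non-neuronal cells such as astrocytes, oligodendrocytes, microglia and vascular cells. Your shortlist is reasonable. We should find genes such as Aqp4, Mog and Cx3cr1 among the candidates, and cell-type expression data can help assign the rest. Sequencing some FLAG-only eluate would show tag coverage directly if your colleague wants to see it.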